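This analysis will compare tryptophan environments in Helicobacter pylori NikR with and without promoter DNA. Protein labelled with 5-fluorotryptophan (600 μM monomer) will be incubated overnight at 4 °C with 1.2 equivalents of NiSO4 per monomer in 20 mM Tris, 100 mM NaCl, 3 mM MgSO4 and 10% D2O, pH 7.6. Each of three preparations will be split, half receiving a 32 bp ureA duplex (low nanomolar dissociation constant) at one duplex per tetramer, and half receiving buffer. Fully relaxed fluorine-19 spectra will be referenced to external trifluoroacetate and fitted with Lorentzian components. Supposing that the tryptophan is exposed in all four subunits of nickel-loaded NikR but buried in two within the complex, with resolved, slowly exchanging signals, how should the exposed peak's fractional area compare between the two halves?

Your fully relaxed peak areas count fluorine nuclei in each environment, so slower tumbling in the complex broadens the lines without changing their areas. Unbound protein would also contribute to the exposed peak, and with no binding the two halves would look alike.

That makes the lack of excess DNA worth sizing up. You have about 150 μM each of tetramer and duplex. Taking a dissociation constant of 5 nM, free tetramer is roughly the square root of 150 μM times 5 nM, or 0.9 μM. That is under 1% of the protein, and your nickel and magnesium support this tight binding. Even a 10% shortfall in duplex would only move the exposed fraction from 0.50 to 0.55.

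Paramagnetic nickel could hide exposed signal and mimic burial, but the surplus is only about 120 μM, is partly complexed by Tris, and is common to both halves. True burial would also produce a second peak while conserving total area, which signal loss would not.

You should see the exposed fraction fall from about 1.0 with buffer to about 0.5 with DNA, with the other half of the area appearing in the buried resonance.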